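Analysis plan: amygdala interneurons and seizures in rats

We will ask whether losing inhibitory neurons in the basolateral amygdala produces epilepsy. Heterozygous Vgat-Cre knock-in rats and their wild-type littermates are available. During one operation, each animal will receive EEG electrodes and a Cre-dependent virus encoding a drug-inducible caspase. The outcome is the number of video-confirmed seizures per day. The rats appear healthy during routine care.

The primary comparison will be between carriers randomized to inducer or vehicle after identical surgery. Additional carriers will receive a reporter virus and inducer. Wild-type rats will be reported separately, because they differ from ablated rats in both genotype and cell loss.

This matters because Vgat-FlpO knock-in mice can seize after injection and implantation without any ablation. That evidence is limited and may not transfer to rats, so we will measure our own background.

After two weeks of recovery, we will record at least one week of continuous baseline video-EEG, extending it if seizures are rare. Recording will continue through induction and for four weeks afterward. Each week will be analyzed separately, since early clusters may subside toward control rates.

The effect will be the mean change from baseline in daily seizures among ablated carriers minus that among control carriers. We will check whether control rates remain stable and whether baseline frequency predicts the response. If rats seize at baseline, we will conclude at most that ablation worsened their epilepsy.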